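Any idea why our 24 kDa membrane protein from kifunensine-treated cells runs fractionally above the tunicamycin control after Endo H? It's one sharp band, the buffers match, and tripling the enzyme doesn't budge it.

Most likely you're seeing the sugar that Endo H leaves behind. It cuts within the glycan core, so one GlcNAc, about 203 Da, stays on each occupied site, whereas tunicamycin prevents the glycan being added at all. At 24 kDa, that can give a visible offset, especially with two or three sites. Kifunensine keeps the glycans Endo H sensitive, and one sharp band that ignores extra enzyme is just what a complete digest looks like. An uncut glycan would add around 2 kDa.

To confirm it, digest the same sample with PNGase F, which removes that last sugar. Denature in 0.5% SDS and 40 mM DTT for 10 minutes, at 50 to 60°C if your protein aggregates on boiling. Add NP-40 to 1% and reaction buffer, then digest for one to two hours at 37°C. Run it beside the Endo H and tunicamycin samples on a long 15% or Tricine gel. Include a lane mixing the PNGase F and tunicamycin samples, since a doublet is easier to judge than a step between lanes.

- If the PNGase F product matches the tunicamycin band, residual GlcNAc explains the gap.
- If it moves but doesn't quite match, that is probably because PNGase F converts each occupied Asn to Asp, which can also affect mobility.
- If it runs with the Endo H product, Asp could still be responsible, but the tunicamycin form may also lack a later modification, such as O-glycosylation, through being held in the ER. Intact mass measurement would distinguish these if it matters.

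If your aim is to show Endo H sensitivity or trim the glycans for structural work, you can carry on as you are and mention the residual GlcNAc in the legend.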